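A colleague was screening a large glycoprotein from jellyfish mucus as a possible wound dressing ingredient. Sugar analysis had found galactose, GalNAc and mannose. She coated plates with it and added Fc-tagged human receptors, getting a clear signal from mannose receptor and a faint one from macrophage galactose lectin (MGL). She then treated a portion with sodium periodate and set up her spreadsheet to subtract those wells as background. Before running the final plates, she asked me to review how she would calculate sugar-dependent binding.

The subtraction should go, because oxidized protein still carries sugars. Periodate cleaves vicinal diols and spares residues without them, including 3-substituted galactose and GalNAc. Damage to outer sugars may make these survivors easier to reach, so her supposed background could exceed her native signal.

I recommended the following procedure.

1. Make a separate prediction for each receptor. Mannose receptor binding should fall if it relies on exposed terminal sugars. MGL binds faintly although its sugars are present, so it could rise. That is the expectation for galactose-rich hemocyanins, but unmasking is unproven and mucus may behave differently.

2. Plate native, mock-treated, oxidized and PNGase F-digested material together, and show each signal separately. Use several periodate concentrations, since dose may shift the balance between exposure and destruction.

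3. If denaturing the protein for digestion makes it aggregate, try 130 mM glycine and 2.5 mM EDTA at pH 8.6. Heat at 60 °C for 15 minutes, cool, and digest for 24 hours at 37 °C. Restore calcium before adding receptors. The enzyme leaves O-glycans, which are abundant in mucus, and N-glycans with core α1-3 fucose.

4. Carry along a dissociated portion without enzyme. Removing N-glycans can disassemble oligomers, while periodate tends to crosslink subunits through Schiff bases.

5. Survey the surviving sugars by probing coated wells with labeled lectins of several specificities. Oxidized protein may label poorly on its amines and fail to enter a resolving gel.

6. If MGL binding rises, test other Fc-tagged receptors on that preparation, and test MGL on an oxidized nonbinding glycoprotein. A selective gain argues against general aldehyde stickiness. Also reduce leftover aldehydes, and confirm that EDTA and free GalNAc suppress binding to the oxidized material.

Her report should describe both treatments as partial. A signal remaining after either would not establish that the receptor recognizes the polypeptide.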